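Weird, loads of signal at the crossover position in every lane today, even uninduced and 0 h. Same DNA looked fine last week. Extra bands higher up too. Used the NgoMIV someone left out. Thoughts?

That's almost certainly partial digestion from tired NgoMIV. Incompletely cut parental fragments can run at the crossover position, which explains both the 0 h signal and the higher bands. Don't quantify this blot.

Redigest with a fresh tube, using 5 to 10 units per µg for 2 to 4 hours at 37°C and keeping enzyme below 10% of the volume. Test the 0 h DNA first with old and fresh enzyme side by side. Spiking an aliquot of each with a plasmid containing NgoMIV sites gives you a same-day answer on a minigel.

If fresh enzyme also fails, replace the buffer and ethanol precipitate the DNA to remove salt. Any leftover digests can be cleaned up and recut, so hang on to them.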